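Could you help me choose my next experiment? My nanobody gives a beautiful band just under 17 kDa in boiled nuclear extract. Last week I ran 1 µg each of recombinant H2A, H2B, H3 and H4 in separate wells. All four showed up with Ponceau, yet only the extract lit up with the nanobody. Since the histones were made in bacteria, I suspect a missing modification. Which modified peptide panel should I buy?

Hold off on the peptides. Your extract lane also differs from the others in having histones next to their partners. A nanobody can recognize only the H2A–H2B dimer and still give your beautiful band, most likely because the boiled proteins find each other again on the membrane. There is too little evidence to say how often that happens, but you can test it this week.

First, repeat your blot exactly, adding three lanes: H2A mixed with H2B, H3 mixed with H4, and all four together. Stay at 1 µg per histone. Order the singles H2A, H3, H2B, H4 so that spillover cannot create a natural pair.

If a pair lights up while its members stay blank, blot those members separately. Soak one strip of each in its soluble partner and another in buffer, then wash and probe. You should see signal only on the strips given partner.

Next, coat an ELISA plate with dilutions of singles, dimers, tetramers and nucleosomes, beginning around 10 µg/mL. Include an unrelated nanobody, and check coating with ordinary histone antibodies. Go shopping for peptides if the assembled complexes are negative too.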